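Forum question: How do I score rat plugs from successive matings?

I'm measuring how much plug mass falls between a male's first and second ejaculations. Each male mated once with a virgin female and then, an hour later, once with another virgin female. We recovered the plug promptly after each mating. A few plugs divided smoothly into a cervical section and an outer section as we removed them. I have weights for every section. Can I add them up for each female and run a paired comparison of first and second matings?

Best answer: Yes, add them and run the paired comparison.

Successive matings cause trouble for plug attribution when one female receives ejaculates from two different males. What looks like one plug from each can really be a mixed cervical section followed by just part of the second male's plug. No balance can untangle that, so those individual masses are treated as missing.

Your sequence is one male with two previously unmated females. Each tract therefore contained a single ejaculate, and you know both who produced it and whether it was his first or second. Where the plug happened to divide has no bearing on either fact.

For each female, calculate plug mass as the cervical section plus the outer section, or use the whole weight if it stayed intact. Then subtract the second plug's mass from the first for each male, and analyse those differences. Keep the divided plugs in the dataset, provided you recovered all their sections. Dropping them would only cost you valid pairs.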